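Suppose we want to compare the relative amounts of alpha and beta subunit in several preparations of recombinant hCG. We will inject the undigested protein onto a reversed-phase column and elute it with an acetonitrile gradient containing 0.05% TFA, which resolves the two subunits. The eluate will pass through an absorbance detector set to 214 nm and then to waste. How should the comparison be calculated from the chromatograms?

Start with how the signal arises. In electrospray mass spectrometry, TFA adducts spread one glycoform across several m/z values, weakening its parent peak. That is the reason to try minimum-energy All Ion Fragmentation or to substitute difluoroacetic acid when measuring intact hCG on an Orbitrap.

Here the only detector measures light absorbed in solution, so gas-phase adducts never enter the result. Within the linear range, absorbance is A = εlc, where ε is the subunit's molar absorptivity, l is the path length and c is its concentration.

At constant flow F, the amount passing through the cell is F times the integral of concentration over time. Therefore, peak area = εl × amount/F.

Dividing one subunit's area by the other's cancels l and F:

alpha area/beta area = (ε of alpha/ε of beta) × (alpha amount/beta amount).

The absorptivity factor is effectively shared by the preparations, so their area ratios can be compared directly. An absolute molar ratio would need calibration.

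Keep the TFA, subtract a blank gradient, integrate both peaks and compare the ratios as usual.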